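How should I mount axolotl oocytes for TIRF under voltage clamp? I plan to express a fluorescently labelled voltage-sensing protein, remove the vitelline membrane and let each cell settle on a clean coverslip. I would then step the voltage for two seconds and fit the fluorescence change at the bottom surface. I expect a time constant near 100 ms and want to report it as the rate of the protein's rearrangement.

First find out how fast that bottom surface charges. In peeled Xenopus oocytes, membrane resting on bare glass clamps slowly, so a fluorescence fit can mistake charging for protein motion. Coating the glass with polyethylenimine (PEI) makes it much faster and preserves TIRF imaging, probably by lowering the resistance beneath the cell. Yours is another species, so check both the problem and the remedy.

Cover clean glass for 30 minutes with PEI of molecular weight about 750,000, at roughly 8.6 mg/mL in recording saline. Rinse extensively and keep it under saline. Stain peeled oocytes with the fast voltage dye di-8-ANEPPS, then record underside step responses on coated and bare coverslips. The dye reports the voltage that your imaged proteins actually experience.

You want charging several times faster than the rearrangement, which here means a time constant of roughly 20 ms or less. Report your rate only from a surface that meets that standard. Otherwise, keep the long steps for imaging and measure the rate separately, for example by cut-open voltage clamp.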